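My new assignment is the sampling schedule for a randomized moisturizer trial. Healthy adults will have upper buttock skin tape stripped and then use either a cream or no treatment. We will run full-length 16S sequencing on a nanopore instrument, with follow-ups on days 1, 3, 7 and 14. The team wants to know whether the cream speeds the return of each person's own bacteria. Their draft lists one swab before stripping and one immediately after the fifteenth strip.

That second swab is the thing to change. Bacteria are concentrated in the outer layers, and around 15 strips their DNA drops below detection. Longer reads cannot rescue an empty sample. Both arms would look far from a reference made of contaminants, which could obscure any effect of the cream. I want roughly 10 strips for the reference and 15 for the wound.

1. I will calibrate first, since the evidence is thin and labs disagree. Using our tape and pressure, I will measure 16S load by qPCR at 0, 5, 10 and 15 strips, then select the greatest depth consistently above blanks.

2. Before any cream is used, I will outline three areas of about 2 cm² on one buttock. One stays intact, one gets 5 strips and one gets 10, subject to calibration. Giving each depth its own area guards against swabbing away bacteria or mixing layers.

3. I will sample each area once, directly after any stripping, with a moistened swab and around 50 firm strokes.

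4. On the other buttock, I will create four wounds of 15 strips each, with no prior swabbing. All four get the participant's assigned treatment.

5. At every follow-up I will use a wound that has never been sampled. I will also swab an intact control area to estimate ordinary drift.

6. Air-exposed swabs will go through the whole workflow, along with a sample of the cream. Even good baselines will yield little DNA, so each must exceed the blanks. If the libraries need pre-amplification, I will test whether it skews composition.

7. I will compute weighted UniFrac from each follow-up to the same participant's surface and deep references, since people differ more than depths do. Then I will compare both trajectories between arms. Communities tend to look surface-like on day 1 and deeper by day 14, so the surface curve alone could undersell recovery.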